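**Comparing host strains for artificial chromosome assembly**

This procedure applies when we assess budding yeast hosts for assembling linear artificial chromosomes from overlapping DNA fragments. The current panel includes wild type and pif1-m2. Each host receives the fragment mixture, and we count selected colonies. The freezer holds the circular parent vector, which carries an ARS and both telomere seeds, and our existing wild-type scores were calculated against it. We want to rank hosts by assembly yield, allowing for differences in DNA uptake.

1. **Measure uptake with a CEN/ARS plasmid that has the same marker and no telomeric sequence.** A seed-bearing circle can fail to transform pif1-m2 even though it needs no assembly. Using the parent could make that host's score undefined or falsely high.

2. **Pilot both circles in every host.** The failure is documented for only one fragmentation vector in S288C, with its mechanism untested. Plate the entire pif1-m2 transformation with the parent, since colonies may be scarce.

3. **Read the raw counts.** If both circles fail, check competence and selection. If only the parent fails, and only in the mutant, suspect a plasmid incompatibility, which says nothing about assembly.

4. **Split each competent preparation between the fragments and 100 ng of seed-free control.** Keep the fragment amount constant so that hosts are comparable.

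5. **Divide assembly colonies by control colonies.** First divide each count by its fraction plated, because dilutions will differ.

6. **Rescore wild type alongside the other hosts in at least three independent experiments.** A new control shifts the scale, so old scores cannot enter the ranking.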